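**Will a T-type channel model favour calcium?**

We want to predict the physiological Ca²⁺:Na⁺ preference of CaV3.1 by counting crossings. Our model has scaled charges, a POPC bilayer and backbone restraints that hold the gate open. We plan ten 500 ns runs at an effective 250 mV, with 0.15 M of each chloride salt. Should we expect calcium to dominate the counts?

**Best answer**

Many would fear the gate closing mid-run, but your restraints prevent that.

I'd look instead at the use of a large driving force to fit rare events into short runs. Such acceleration can favour a route that is normally almost shut, so the mix of events changes along with their number.

The nearly shut route here is sodium slipping past calcium lodged in the filter. A high voltage probably makes that easier or loosens the calcium, though neither is proven. I suspect you'll see much more sodium than you anticipate, and so understate the channel's preference.

The grounds are that simulated CaV1, which is selective by a few tens to one at 100 mV, barely distinguishes the ions at 200 mV. CaV3.1 has a different filter, so I can't give you its ratio or the voltage at which it might fail.

Take your physiological estimate from runs at about 100 mV effective or less, allowing tens of microseconds and reporting counting uncertainty. Keep any 250 mV series separate. A clearly higher ratio at the lower voltage would confirm the suspicion, whereas a straight current–voltage line in a single salt would settle nothing.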